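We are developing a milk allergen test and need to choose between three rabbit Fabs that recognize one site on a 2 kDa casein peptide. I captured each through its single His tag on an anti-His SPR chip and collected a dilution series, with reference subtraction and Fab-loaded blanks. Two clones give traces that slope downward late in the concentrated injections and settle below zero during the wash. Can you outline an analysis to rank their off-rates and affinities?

Traces like these arise when the chip gains light peptide while shedding much heavier Fab. Binding itself appears to loosen Fab anchored by one His tag, so blanks without antigen cannot reproduce the loss. Global 1:1 fitting can read it as faster dissociation and misrank your clones.

1. Inspect the reference channel, since casein peptide sticking there could also explain the shapes.
2. If it is clean, retain the two affected clones' association data only up to each plateau, and fit R = Req × (1 − exp(−kobs × t)).
3. Obtain ka from kobs = ka × C + intercept, with C in molar units.
4. Fit each wash from its start to R = A × exp(−kd × t) + offset, leaving the offset free to fall below zero.
5. Rank by kd and by KD = kd/ka. The third clone can keep its global fit if its curves are undistorted.

Neither the explanation nor the remedy is firmly established. If moving the windows or removing the highest concentration changes your estimates, remeasure with biotinylated Fabs before choosing.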